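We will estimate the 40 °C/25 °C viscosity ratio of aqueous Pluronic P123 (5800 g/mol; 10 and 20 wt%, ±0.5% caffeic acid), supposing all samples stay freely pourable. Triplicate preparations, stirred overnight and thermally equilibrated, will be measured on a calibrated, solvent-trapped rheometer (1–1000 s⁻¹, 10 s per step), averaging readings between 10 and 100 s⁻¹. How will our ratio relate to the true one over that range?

Let's start with what is flowing. At both temperatures, P123 at these concentrations is largely micellar. Warming thins the water while changing micelle hydration and size, so the true ratio need not match water's value of about 0.73. Since everything stays freely pourable, we have little reason to expect the yielding and wall slip of a packed micellar gel.

Could ten seconds be too short for steady flow? At 10 to 100 s⁻¹, each step applies 100 to 1,000 strain units, and momentum crosses a millimetre gap in about a second or less. Caffeic acid might encourage elongated micelles at 40 °C, but they would need to rearrange over many seconds to bias these readings, which is unlikely in freely flowing samples. Any shear thinning would be real behaviour, and using identical shear rates gives us a valid average for that window.

Next we check the torque for the thinnest sample. Taking roughly 2 mPa·s at 10 s⁻¹ gives 0.02 Pa, or about 0.7 µN·m on a 50 mm cone. That is adequately above the floor of a typical research rheometer. Weak torque near 1 s⁻¹ and secondary flow near 1,000 s⁻¹ fall outside our averaging window, while the solvent trap limits concentration changes during warming.

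We should therefore get a ratio close to the true one over 10 to 100 s⁻¹, probably within several percent, with no substantial bias in either direction. If a flow curve slopes, we should also report the ratio at each shear rate.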